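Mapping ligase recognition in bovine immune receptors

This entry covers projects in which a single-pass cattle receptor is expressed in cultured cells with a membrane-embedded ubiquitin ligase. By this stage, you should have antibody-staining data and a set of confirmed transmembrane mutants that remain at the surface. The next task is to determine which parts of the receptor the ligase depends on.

Resistant mutants arise in two ways: a change removes something the ligase uses, or it introduces something the ligase cannot tolerate. Both can be conservative, reproducible and specific to one ligase. Step 1 matters most because it tests whether the native sequence is needed at all.

1. Convert the full hydrophobic segment to polyvaline of matching length. Retain the boundary anchors (often tryptophans), juxtamembrane regions and cytoplasmic lysines, because losing them could cause resistance for other reasons.

2. Check that surface expression resembles wild type. A construct that cannot assemble or traffic is uninformative.

3. Compute susceptibility as 1 − (log P − log B)/(log M − log B). P, M and B are geometric mean staining with ligase, without ligase and in receptor-negative cells. Run wild type and a resistant tail truncation to define both outcomes.

4. Interpret the replacement first. If it remains susceptible, the exchanged side chains are dispensable and the mutants probably interfere. Resistance favors a requirement, especially when another ligase still works. Polyleucine can check native valines, which polyvaline leaves unchanged.

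5. Mutate several residues beyond each membrane boundary, because the determinant may lie outside the helix.

6. Assess helix positions with nonpolar and weakly polar substitutions, which are less generally disruptive. At a recognition site, nearly all should impair downregulation, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue suggest interference.

7. If the replacement resists, restore candidate residues to test their contribution. Use replicates, since one residue may recover only a small part of the response.

Evidence for this approach is narrow and relies on overexpressed ligases, so the frequency of interference is unknown. Test each receptor and ligase pair. None of these steps proves contact or distinguishes failed binding from a failure to meet.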